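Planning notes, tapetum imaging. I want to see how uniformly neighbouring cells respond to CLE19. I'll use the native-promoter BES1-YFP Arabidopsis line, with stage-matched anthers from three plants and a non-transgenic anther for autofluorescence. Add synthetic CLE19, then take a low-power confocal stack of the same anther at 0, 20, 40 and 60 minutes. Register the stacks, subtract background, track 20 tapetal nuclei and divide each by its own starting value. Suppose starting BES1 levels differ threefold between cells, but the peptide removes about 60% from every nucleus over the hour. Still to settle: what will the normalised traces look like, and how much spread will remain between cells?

Every trace should start at 1 and fall to about 0.4 at 60 minutes. Dividing by the starting value cancels the threefold difference: a nucleus going from 300 to 120 and one going from 100 to 40 end at the same point.

This could fail if a substantial background remained, because a constant offset makes dim nuclei appear to lose a smaller fraction. However, background is subtracted, and the non-transgenic anther shows how much autofluorescence to allow for. Registration handles drift, and four low-power stacks should cause little bleaching, which would in any case affect neighbouring nuclei similarly.

The simple expectation therefore holds. The traces will form a tight bundle ending near 0.4, with any differences in response speed showing at 20 and 40 minutes. Spread at time zero is zero by construction, and at the hour it will be mostly measurement noise, slightly greater for the dimmest nuclei. The cells respond uniformly in proportional terms, while their absolute BES1 levels still differ about threefold.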